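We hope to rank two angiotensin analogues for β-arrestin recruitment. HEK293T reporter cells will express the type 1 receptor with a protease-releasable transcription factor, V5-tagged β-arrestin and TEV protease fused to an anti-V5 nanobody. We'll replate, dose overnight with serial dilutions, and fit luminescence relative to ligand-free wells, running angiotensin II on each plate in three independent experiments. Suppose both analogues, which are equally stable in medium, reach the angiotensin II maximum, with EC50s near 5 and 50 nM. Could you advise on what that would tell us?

Your signal begins with peptide in the medium, and equal stability removes the most obvious way for overnight exposure to distort the ranking. Bound receptor then recruits arrestin, which carries the protease through the nanobody. Some protease will remain unattached and cleave receptors by chance, but that background is shared across wells and captured by your ligand-free controls. It would reduce the fold response without creating a tenfold potency difference.

Cleavage is where information gets left behind. Each receptor releases its transcription factor only once, and luciferase accumulates for hours, so brief and sustained recruitment can end up looking alike. Cleavable receptor or reporter output can also reach a ceiling, allowing a partial agonist to match angiotensin II. That is quite plausible overnight, but it mainly limits what you can infer from the plateaus and is unlikely to reverse so large a separation.

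You can conclude that both analogues recruit β-arrestin and that the 5 nM analogue is about ten times more potent in this assay. Both reach the full reporter response, although that doesn't establish equal intrinsic efficacy, and the EC50s are not binding affinities. If efficacy matters to your choice, follow up with a real-time BRET or split-luciferase recruitment assay.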